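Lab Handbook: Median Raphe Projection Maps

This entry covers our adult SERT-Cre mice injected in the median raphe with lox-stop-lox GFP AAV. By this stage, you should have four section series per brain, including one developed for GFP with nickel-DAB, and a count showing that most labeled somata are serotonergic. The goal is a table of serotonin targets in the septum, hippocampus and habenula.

1. Shortlist fields with tortuous, varicose DAB fibers. These remain provisional because Cre-independent expression can leave roughly 1–10% of labeled ascending axons non-serotonergic, even after a reassuring soma count.
2. Take adjacent sections covering **every** shortlisted field, since stray axons may concentrate in one.
3. Incubate with chicken anti-GFP (1:1,000), goat anti-SERT (1:5,000) and rabbit anti-serotonin (1:5,000) in PBS containing 0.2% gelatin and 0.25% Triton. Allow 48 hours at 4°C for penetration.
4. Add spectrally distinct donkey secondaries (1:200, two hours, room temperature) to distinguish the three labels.
5. Image confocal stacks (63×/1.4, one Airy unit). **Enter a target only if SERT or serotonin tracks its GFP axons across consecutive planes.** This is the deciding test, as isolated overlaps occur by chance.
6. Log GFP-only fibers as unconfirmed, and inspect neighboring serotonin axons at equal depth, because staining can be weak.
7. Record colabeled GFP length over total GFP length by region and animal, since leak varies.
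8. Survey matching fields in injected Cre-negative mice to see where leak appears. This cannot replace step 5.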